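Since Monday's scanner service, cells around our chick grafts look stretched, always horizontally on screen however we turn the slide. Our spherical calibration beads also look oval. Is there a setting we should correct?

Yes, the likeliest fault is the X versus Y scan calibration. Distortion that stays horizontal when you turn the slide, and affects beads too, comes from the instrument or display. If the X mirror sweeps less distance than the software assumes, everything looks too wide. The setting is usually called galvo amplitude, gain or scan field calibration, and often needs an engineer's login.

Before calling, open a raw bead image in Fiji and measure width and height in pixels, using unsaturated beads several microns across. If they are round there, correct the display aspect ratio or export settings. If they are oval, confirm that the acquisition uses square pixels, then try these checks:

- Image a stage micrometer horizontally and vertically. A uniform error in one axis indicates gain and gives you the correction factor.
- Switch to slow, unidirectional scanning. If that cures it, adjust the bidirectional phase, especially if edges looked doubled or comb-like, or have the faster speed recalibrated.
- Compare beads at the centre and edges. Stretch that varies across the field suggests scan linearity, which a single factor won't correct.

Send the images to the service company and ask whether the calibration file was replaced or reset on Monday. Have them verify both axes at your usual zooms and speeds before leaving. Agreement within about 1 to 2% is a reasonable target.

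Images taken since Monday are probably recoverable. If the stretch is uniform, rescale copies along the faulty axis using a micrometer image taken with matching settings, then repeat the segmentation. Take those reference images before anyone adjusts the scanner, because you can't get them afterwards. Hold off on interpreting uncorrected elongation or orientation measurements, since the stretch pulls angles towards horizontal and could mimic alignment around a graft.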